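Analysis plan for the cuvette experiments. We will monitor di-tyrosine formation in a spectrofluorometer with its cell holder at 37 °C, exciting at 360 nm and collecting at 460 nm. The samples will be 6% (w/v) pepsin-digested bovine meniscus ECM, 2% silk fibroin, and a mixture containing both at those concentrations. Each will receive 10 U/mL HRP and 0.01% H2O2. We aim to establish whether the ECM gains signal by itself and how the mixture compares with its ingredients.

A quick subtraction of starting values could give the ECM a negative curve and suggest that it gains nothing. In plate wells under these conditions, its fluorescence falls for roughly ten minutes before rising slightly, and extra peroxide deepens the fall. A peroxide-free reference misses that loss too. Our cuvettes hold the same reaction, so we will proceed as follows.

1. All three samples, including ECM alone, will receive both reagents and be read immediately, then every 5 minutes for 180 minutes.
2. Each ECM-only trace will be zeroed at its early minimum. The decrease from first reading to minimum will be reported separately.
3. Silk and mixture traces will be zeroed at their first readings.
4. The mixture will be plotted against the sum of the zeroed silk and ECM traces.

The later zero omits crosslinking during the fall, leaves subsequent loss uncorrected, and has not been benchmarked against conventional subtraction. Because it lifts the sum, a deficit no larger than the recorded decrease will not be called inhibition. Any surplus will be reported without claiming silk–ECM bonds.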